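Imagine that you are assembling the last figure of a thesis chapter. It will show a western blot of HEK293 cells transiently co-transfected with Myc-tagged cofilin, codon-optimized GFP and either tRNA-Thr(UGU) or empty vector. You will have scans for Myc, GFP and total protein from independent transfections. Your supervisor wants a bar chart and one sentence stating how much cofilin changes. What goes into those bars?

Give cofilin and GFP their own bars, each divided by total protein and scaled to its own empty-vector value. You may be tempted to plot cofilin over GFP, but in these transfections the tRNA pushes GFP up, even though the reporter almost never uses the matching codon. Your thesis would understate any cofilin increase by the reporter's fold change. Total protein won't even out plasmid delivery, so average your independent transfections. Then write your sentence from the cofilin bars, and report GFP's response right beside it.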